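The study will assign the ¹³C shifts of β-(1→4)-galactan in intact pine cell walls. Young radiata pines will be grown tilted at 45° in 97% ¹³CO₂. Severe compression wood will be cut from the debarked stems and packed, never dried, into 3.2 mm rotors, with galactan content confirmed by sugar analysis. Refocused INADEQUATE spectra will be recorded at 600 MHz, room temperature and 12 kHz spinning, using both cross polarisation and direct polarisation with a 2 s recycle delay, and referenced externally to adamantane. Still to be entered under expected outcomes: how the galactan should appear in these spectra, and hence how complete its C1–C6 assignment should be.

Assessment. Signal strength is unlikely to limit the assignment. Galactan can approach a tenth of the dry mass of severe compression wood, and at 97% enrichment about 94% of bonded carbon pairs in new growth are doubly labelled. Spinning at 12 kHz places sidebands about 80 ppm from their parent peaks, and external referencing should be good to a few tenths of a ppm, so neither presents much difficulty.

Mobility matters more. In hydrated primary walls, galactan side chains move quickly enough to give sharp lines under direct polarisation with a short delay, which suppresses cellulose. Compression wood galactan, however, is concentrated in the outer S2 layer, a heavily lignified region of a tissue already containing roughly three to four times as much lignin as galactan. Chains embedded there will probably be restrained even in never-dried material. They should cross polarise well, recover incompletely in 2 s, and give lines perhaps 1 to 2 ppm wide.

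That width must be compared with the separation from cellulose, which is about three times as abundant. Galactan C1 and C2, expected near 105 and 73 ppm, give a double-quantum sum near 178 ppm, within about a linewidth of the cellulose pair. The C2–C3 pair near 147 ppm and the C5–C6 pair near 137 ppm are similarly crowded. Only C4, near 78 ppm, lies well clear of its cellulose counterpart at 84 to 89 ppm. Its correlations at sums of about 152 to 154 ppm should lead to C3 and C5, although mannan and xylan contribute nearby.

The expected outcome is therefore a largely immobilised galactan, seen mainly by cross polarisation, with a partial assignment. C4 should be secure, C3 and C5 probable, and C1, C2 and C6 at risk of remaining unresolved. Confidence is moderate, since the rigid proportion is unknown. A mobile minority may yield all six shifts under direct polarisation, but those values will be reported as belonging to that fraction alone.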